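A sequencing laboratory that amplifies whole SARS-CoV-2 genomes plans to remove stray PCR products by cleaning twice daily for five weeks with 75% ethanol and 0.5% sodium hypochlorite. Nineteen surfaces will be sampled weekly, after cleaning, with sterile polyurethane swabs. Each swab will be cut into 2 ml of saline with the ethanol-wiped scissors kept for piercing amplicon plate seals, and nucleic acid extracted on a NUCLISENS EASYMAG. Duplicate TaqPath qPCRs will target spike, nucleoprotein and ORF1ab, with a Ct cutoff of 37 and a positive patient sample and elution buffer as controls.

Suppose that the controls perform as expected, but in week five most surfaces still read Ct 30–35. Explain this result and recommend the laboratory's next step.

The obvious reading is that amplicons have survived five weeks of cleaning, or are being redeposited as fast as they are removed. Ct 30–35 is inside the cutoff, and the controls show that the assay works and the elution buffer is clean.

However, every swab was cut with scissors used to pierce amplicon plate seals. Whole-genome amplicons can include the spike, nucleoprotein and ORF1ab targets, and the assay detects this DNA as readily as viral RNA. Ethanol does not destroy DNA, and wiping removes only some of it. Could enough transfer to matter? A PCR product contains very roughly a billion or more copies per microlitre, whereas Ct 30–35 represents roughly tens to hundreds per reaction. Even allowing for dilution in saline and extraction, far less than a nanolitre would suffice. Neither control touches the scissors, so both would look normal. Widespread weak positives despite repeated hypochlorite treatment, which does degrade DNA, fit this route well.

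The laboratory should resample using break-off swabs or new sterile scissors kept away from amplified material. Alongside, it should extract unused swabs cut with the old scissors, unused swabs handled the new way, and saline alone. Positives confined to the old-scissors blanks would confirm the route, while the fresh surface samples would reveal any real residue.

The scissors are the likeliest explanation, and the week-five results cannot be taken as evidence that cleaning failed.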